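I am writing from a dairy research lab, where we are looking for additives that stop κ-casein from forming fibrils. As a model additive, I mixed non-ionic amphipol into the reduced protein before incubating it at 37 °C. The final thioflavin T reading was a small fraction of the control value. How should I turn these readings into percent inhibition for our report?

Check for fibrils by electron microscopy, and get your percentage from a measurement that uses no dye. Fluorescence reflects dye access as well as fibril quantity. Aβ42 illustrates the danger: its monomer can fibrillate extensively in this amphipol with hardly any signal, possibly through polymer coating. Its detergent-formed oligomers, once trapped in that same amphipol, are similarly dim but lack fibrils. This is not established for casein, so test your mixture.

Begin with treated and control samples of equal age, plus additive alone. Apply roughly 15 μM protein to glow-discharged carbon grids for one minute, stain with 0.75% uranyl formate, and compare several fields. If the treated sample is rich in fibrils, discard the fluorescence ratio as a measure of inhibition.

Next, pellet the aggregates and calculate sedimented fraction = 1 − (supernatant concentration / total concentration). The percent reduction is 100 × (1 − treated fraction / control fraction). Pellets can include amorphous material, so interpret that number alongside the images.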